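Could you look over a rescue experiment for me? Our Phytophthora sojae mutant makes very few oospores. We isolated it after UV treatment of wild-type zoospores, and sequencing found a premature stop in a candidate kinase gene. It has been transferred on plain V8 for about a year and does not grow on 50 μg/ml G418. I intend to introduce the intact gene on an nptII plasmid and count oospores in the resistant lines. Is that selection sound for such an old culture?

Your selection is sound. Time off the drug matters when a mutant was made with nptII, because its old copy may be only partly silenced and let untransformed cells through a second G418 selection. Yours came from UV treatment of wild type and never received that gene. You can take its sensitivity at face value, with no need to test for marker transcript.

I would follow the standard plan.

1. Prepare protoplasts from young mycelium and divide them among the rescue plasmid, the empty vector and a routine no-DNA control.
2. Regenerate them and select on 50 μg/ml G418. Plate a little without drug to check viability.
3. Provided the no-DNA selection plates are clear, pick resistant colonies and purify them through single zoospores.
4. Confirm the construct by PCR, and check its expression with an assay that distinguishes it from the mutant allele.
5. Count oospores in several independent expressing lines beside wild type, the mutant and the empty-vector lines.

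UV can cause additional mutations, so consider those if well-expressing lines still make few oospores.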